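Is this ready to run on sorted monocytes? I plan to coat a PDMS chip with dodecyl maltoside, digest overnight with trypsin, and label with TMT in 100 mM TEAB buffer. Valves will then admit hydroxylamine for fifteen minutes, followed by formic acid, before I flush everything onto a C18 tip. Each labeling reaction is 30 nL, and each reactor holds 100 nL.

**Best answer:** Look at where the last two reagents meet. You have kept the bench chemistry while changing its container, and a mixture that behaves in a tube may damage another polymer or leave gas trapped in a channel.

Hydroxylamine and then formic acid is such a combination in PDMS. It can cause bubbling and darkening, which suggests polymer damage, although the mechanism is unproven. An obstructed reactor could keep your monocyte peptides from ever reaching the tip.

Make one substitution first: use Tris to consume the leftover tag. That prevents the trouble without giving up TEAB. To each 30 nL, add 10 nL of 200 mM Tris at pH 8, and extend the quench to an hour with shaking. Follow with 40 nL of 10% formic acid. You finish at 5% acid in 80 nL, which fits your reactors.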